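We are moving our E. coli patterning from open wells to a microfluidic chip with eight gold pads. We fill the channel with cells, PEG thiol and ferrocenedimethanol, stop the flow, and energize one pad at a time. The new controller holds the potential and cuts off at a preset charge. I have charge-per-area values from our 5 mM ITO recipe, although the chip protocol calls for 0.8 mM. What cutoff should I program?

Change the solution before choosing a cutoff. At 0.8 mM, your controller could report a completed run over an almost bare pad. The likely reason is that bacteria turn oxidized mediator back into its starting form. The controller counts every reoxidation, although those cycles build no network. Scaling by area cannot correct for this, and a higher cutoff helps only if oxidant arrives faster than it is diverted.

Fill the first chip with 5 mM and use the equivalent of +0.8 V on your original reference electrode. Assign the pads durations from 10 to 120 s. Repeat on fresh chips at 3, 2 and 0.8 mM, always with bacteria. Reload before each pad and wait the same interval, since settling alters cell capture. Rinse, image the gel using a trace of fluorescent PEG, and draw one curve of height against charge per area for each concentration.

Pick a concentration well clear of those giving flat curves, and read your cutoff from its curve alone. The boundary is near 2 mM for one formulation on ITO, so your gold pads need this check.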